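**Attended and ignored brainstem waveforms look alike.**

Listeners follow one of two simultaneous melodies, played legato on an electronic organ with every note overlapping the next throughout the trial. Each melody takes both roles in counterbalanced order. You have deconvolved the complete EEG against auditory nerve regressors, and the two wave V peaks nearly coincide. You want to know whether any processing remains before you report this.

No extra processing is needed. Trouble arises when a stream contains long silences, whose attention-dependent cortical offset and onset responses smear across zero lag and distort the comparison. In that case, you would zero the EEG during either stream's long gaps before deconvolving. Overlapping notes leave no gaps, and your melodies are identical across conditions, so keep the unmasked estimates. Check that the baselines agree, confirm attention from the cortical negativity near 100 ms, and report the wave V comparison with a Bayes factor to distinguish evidence of no change from inconclusive data.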